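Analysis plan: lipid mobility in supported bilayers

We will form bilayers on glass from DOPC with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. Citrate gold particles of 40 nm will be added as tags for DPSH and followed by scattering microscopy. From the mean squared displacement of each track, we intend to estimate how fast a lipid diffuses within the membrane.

We will establish that the gold binds before interpreting any track. In vesicles of this composition, the negative membrane repels citrate gold of about 12 nm, which stays free despite the thiols. Larger gold on a flat bilayer needs its own test, because an unbound particle's motion says nothing about lipid diffusion.

We will first mix the parent vesicles with our gold for 2 h and compare dynamic light scattering with each component alone. Passing requires a Z-average above that of bare vesicles, polydispersity of about 0.2 or less, no free-gold peak, and a plasmon red shift in the absorbance spectrum. Growth of the main peak alone will not count.

If gold stays free, we will make the membrane positive with 25% cationic DOTAP by mass, replacing DOPC, and retest at the same lipid-to-gold ratio. Diffusion values would then describe that altered membrane. Since DOTAP could hold gold by charge alone, any claim of a covalent tag will require a DPSH-free control.

We will track whichever formulation first passes and also retains gold on the rinsed bilayer.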